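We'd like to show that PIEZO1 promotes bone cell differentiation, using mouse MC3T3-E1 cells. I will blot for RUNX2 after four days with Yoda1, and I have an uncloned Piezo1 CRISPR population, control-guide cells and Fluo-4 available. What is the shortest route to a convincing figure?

Most people would start by showing that the edited cells lack Yoda1's calcium spike, but that cannot establish what drives RUNX2. Pooled knockout in MDA-MB-468 breast cancer cells erases the spike while only partly reversing later vimentin and E-cadherin protein changes. Slow effects often do disappear, though results vary by lab, so test yours.

Blot both populations on day four, with and without Yoda1. Before calling any surviving response off-target, try validated null clones to see whether it remains. Base your figure's claim on the part that knockout removes.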